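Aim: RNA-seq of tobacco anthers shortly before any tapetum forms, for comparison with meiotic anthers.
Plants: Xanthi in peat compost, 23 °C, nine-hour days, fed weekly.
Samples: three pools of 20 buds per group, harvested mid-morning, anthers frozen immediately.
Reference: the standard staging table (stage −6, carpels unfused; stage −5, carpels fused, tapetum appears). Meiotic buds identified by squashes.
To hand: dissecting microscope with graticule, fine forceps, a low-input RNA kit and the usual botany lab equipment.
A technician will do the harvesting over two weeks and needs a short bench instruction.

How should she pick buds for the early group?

Carpel fusion is attractive because she can see it under the dissecting microscope, and the table places it alongside tapetum appearance. But the carpels are a different organ from the one being sequenced. Does an open gynoecium guarantee that these anthers lack a tapetum?

It does only if the two events keep the same relative timing in your plants. The table describes its own reference material, and nothing given establishes that Xanthi under nine-hour days matches it. With adjacent stages, even a small offset matters. Unfused carpels also occur in much younger buds, so that criterion alone does not mean shortly before.

Would a mistake become obvious later? A few advanced buds among twenty could contribute tapetal transcripts to every pool, leaving replicates that agree nicely while blurring the intended contrast. The meiotic group is safer because squashes examine the anther directly. Fixed harvest timing limits circadian variation, and the low-input kit addresses the tiny samples.

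She cannot inspect wall layers in every harvested anther, and squashing destroys their arrangement. The practical answer is to tie an external measurement to anatomy once, at the cost of a few days.

Before harvesting, take about fifteen buds spanning carpel fusion from several plants, record length and carpel state, and examine stained transverse anther sections under a compound microscope. Find the shortest bud with a distinct tapetal layer, then set a length window just below it where sporogenous and parietal cells are present. If the largest unfused buds all lack tapetum, the window can extend to fusion. If some already have it, move the window down until it excludes them.

With those limits filled in, her instruction should read: “At mid-morning, measure each bud with the graticule. Keep only buds between the two stated lengths whose carpels are still unfused, and discard doubtful ones. Remove the anthers and freeze immediately, collecting twenty buds for each of three pools.”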